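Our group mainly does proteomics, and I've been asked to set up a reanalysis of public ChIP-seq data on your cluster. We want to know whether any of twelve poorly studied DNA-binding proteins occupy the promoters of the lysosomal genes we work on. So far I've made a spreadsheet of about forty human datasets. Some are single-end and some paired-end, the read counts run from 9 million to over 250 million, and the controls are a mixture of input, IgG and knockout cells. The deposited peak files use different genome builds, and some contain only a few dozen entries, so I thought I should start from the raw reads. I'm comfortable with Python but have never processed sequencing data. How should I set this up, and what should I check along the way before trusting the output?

Starting from raw reads is right. I'd use nf-core/fetchngs to download them and nf-core/chipseq to process everything against GRCh38 with the ENCODE blacklist. Both run through Nextflow, usually with Apptainer on a cluster, so ask the administrators for a configuration and a few terabytes of scratch space. Pin the versions and try one dataset with known targets first.

Extend your spreadsheet with cell type, treatment, antibody or tag, replicate and matching control. Pair each ChIP with a control from its own study, and run single-end and paired-end data separately, in narrow peak mode. Knockouts best test antibody specificity, input captures chromatin bias, and IgG is often sparse and noisy.

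Before trusting peaks, check the MultiQC report. Look for over 80% mapping, ideally 20 million usable reads, modest duplication and agreement between replicates. Having over 1% of reads in peaks is reassuring, but a protein with few sites can fail that test, and a few dozen peaks may be the true answer.

Watch for datasets with few peaks and a ChIP roughly ten or more times deeper than its control. The peak caller, MACS, scales the larger sample down, which can lose real sites, possibly because duplicate removal flattens narrow peaks at high depth. This may not affect yours, so check by calling peaks on about five random subsamples near the control's depth, and compare with the full library, with and without duplicates. If the subsamples find more, use their recurring sites and confirm them in a biological replicate. To look for missed sites, call the subsamples at a relaxed threshold (-p 0.001) and keep peaks consistently passing irreproducible discovery rate (IDR) analysis at 0.01.

Then use bedtools to intersect peaks with windows 1 kb either side of your genes' GENCODE transcription start sites, and inspect each hit beside its control in IGV. Active promoters turn up in many unrelated ChIPs, so compare your genes with others of similar expression, and look for a motif at peak summits. A TFEB dataset makes a useful positive control for lysosomal promoters. Record missing peaks in weak datasets as inconclusive.

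For a quick preview, ChIP-Atlas and ReMap may already hold uniformly processed versions of many of your datasets.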